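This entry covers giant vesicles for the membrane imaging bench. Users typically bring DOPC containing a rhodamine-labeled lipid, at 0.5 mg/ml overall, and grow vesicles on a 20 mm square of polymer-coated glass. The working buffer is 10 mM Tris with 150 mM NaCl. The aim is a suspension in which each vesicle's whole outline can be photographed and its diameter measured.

Steps 2 and 6 matter most. At this salt concentration, vesicles tend to develop as tightly packed hemispheres joined to the coating. Tapping, which frees single spheres in low salt, dislodges them as clusters.

1. Spin coat plasma-cleaned glass with 5% polyvinyl alcohol (molecular weight about 145,000), then dry for 30 minutes at 50°C. This layer supports swelling.
2. **Apply little lipid, and spread it uniformly**, so that neighbors grow apart. Calculate the volume as µl = 1.3 × area in cm² ÷ concentration in mg/ml. Our 4 cm² square takes about 10 µl of 0.5 mg/ml stock.
3. Keep the glass under vacuum for two hours or longer to remove solvent.
4. Add 1 ml of buffer and allow about an hour for growth. DOPC needs no heating.
5. Inspect the film plane and a plane a few micrometers above it, because the two views distinguish crowded domes from separate spheres.
6. **Gently draw up and expel 200 µl of buffer just above the surface.** The flow lifts vesicles off individually. Never tap the chamber. Avoid sonication too, because a few seconds is enough to reduce size and produce internal tubules and attached debris.
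7. Pretreat the viewing chamber with 3 mg/ml beta-casein for five minutes, so that vesicles do not burst on the glass. Move the sample with a cut tip to limit shear.
8. Assess the transferred sample, since good growth does not guarantee good release. Look for unblemished single vesicles about 10–100 µm across. If rings touch in bunches, reduce the lipid and guard against bumps. If vesicles are small or contain tubules, pipette more softly.

The load is a starting value based on qualitative DOPC images, without measured yields. For charged lipids or other mixtures, harvest parallel chambers by tapping and by pipetting, and tally single, clustered and defective vesicles.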